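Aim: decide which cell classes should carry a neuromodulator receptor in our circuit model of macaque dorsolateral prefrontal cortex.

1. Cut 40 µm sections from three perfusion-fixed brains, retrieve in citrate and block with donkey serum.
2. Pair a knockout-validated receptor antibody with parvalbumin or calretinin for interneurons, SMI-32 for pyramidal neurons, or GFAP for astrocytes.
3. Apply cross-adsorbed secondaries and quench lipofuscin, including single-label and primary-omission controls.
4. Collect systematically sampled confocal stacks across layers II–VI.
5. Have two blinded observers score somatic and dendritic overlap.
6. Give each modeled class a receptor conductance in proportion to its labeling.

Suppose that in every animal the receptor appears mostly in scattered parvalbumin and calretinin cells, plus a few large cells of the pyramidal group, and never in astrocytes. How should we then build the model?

The few large cells matter most here, because they decide whether the modulator acts directly on recurrent excitation in your model. Their receptor signal is probably real. Lipofuscin accumulates in large primate neurons, but you quench it and would see any remainder with the primary omitted. Knockout validation, cross-adsorbed secondaries and single-label controls make off-target binding and bleed-through unlikely.

Their identity is less secure. SMI-32 recognizes nonphosphorylated neurofilament, which is abundant in some pyramidal neurons but also occurs in some parvalbumin interneurons, including large basket cells. If no pyramidal neuron carried the receptor, you could therefore still find many positive interneurons and a few large SMI-32-positive cells, exactly as described. Because each marker is paired separately with the receptor, one population could be counted under two names. Agreement across animals would not expose this, since the overlap would recur in each brain. A clear apical dendrite would help, but size alone cannot decide it.

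Conversely, SMI-32 misses many pyramidal neurons. Widespread somatic expression in those cells should have appeared as numerous receptor-positive, marker-negative bodies, which your scattered pattern argues against. Similarly, GFAP misses many cortical astrocytes and their fine processes, but nothing here gives you a reason to add an astrocytic mechanism. Labeling also includes intracellular receptor, so proportional conductances are only a starting assumption.

I would put the receptor in the labeled fractions of the parvalbumin and calretinin classes, and withhold the pyramidal conductance pending one check: stain receptor, SMI-32 and parvalbumin together in spare sections. If the large cells contain parvalbumin and lack pyramidal shape, count them as interneurons. If they lack parvalbumin and have an apical dendrite, give the conductance to a correspondingly small pyramidal subset in those layers. I am fairly confident of the interneuron assignment and unsure of the pyramidal one, so applying step 6 now risks building in a direct effect on excitatory cells that the tissue does not have.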